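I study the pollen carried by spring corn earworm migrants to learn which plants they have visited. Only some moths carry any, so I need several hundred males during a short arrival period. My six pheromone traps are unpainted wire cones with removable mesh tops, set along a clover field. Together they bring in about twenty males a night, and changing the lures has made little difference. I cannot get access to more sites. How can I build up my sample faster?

Make the traps brighter. Fresh lures supply the scent, but males also appear to home in on contrast with vegetation, and unpainted wire gives them little.

Tie clean white cheesecloth around each cone, with a separate piece around its removable top. Yellow is a reasonable substitute, whereas green, gray and black are poor choices. Keep the fabric and layering uniform and both openings clear. Suspend the lure in the middle of the entrance, keep plants from screening the trap, and renew soiled cloth.

Budget for a modest improvement, something like three moths for every two you get now. A severalfold rise is possible but unreliable. The evidence is limited to summer corn and sorghum, so check it in spring clover. Wrap three traps first, pair each with a bare one carrying an identical lure, and exchange their places every night. Divide each count by that night's total for the pair, and examine both shares and counts. Once the wrapped traps lead consistently, cover the rest and record the date, since later catches will not be directly comparable with earlier ones.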